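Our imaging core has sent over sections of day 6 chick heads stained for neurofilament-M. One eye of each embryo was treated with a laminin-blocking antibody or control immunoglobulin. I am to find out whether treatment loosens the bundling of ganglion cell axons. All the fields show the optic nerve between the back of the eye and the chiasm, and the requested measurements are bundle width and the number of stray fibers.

I should use the neurofilament-M images as they are and measure the bundles in the ordinary way.

This stain becomes misleading when someone counts cell bodies inside the early chick retina and calls them all ganglion cells. There, future photoreceptors and amacrine, horizontal and bipolar cells express it temporarily, and I would need Islet1 with exclusions for Prox1 and, at this age, choline acetyltransferase.

My fields lie behind the eye. None of those other retinal classes extends an axon into the optic nerve, so their temporary labeling cannot contribute to what I measure. The fibers leaving the retina belong to ganglion cells, and neurofilament-M shows them well.

I will have the filenames coded, confirm that the groups are comparable in stage, and choose sections with matching orientation and distance from the eye. Using one threshold throughout, I will measure bundle widths and count fibers that peel away per unit length of nerve. Then I will average within each embryo and compare treated animals with controls. No extra staining is needed.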